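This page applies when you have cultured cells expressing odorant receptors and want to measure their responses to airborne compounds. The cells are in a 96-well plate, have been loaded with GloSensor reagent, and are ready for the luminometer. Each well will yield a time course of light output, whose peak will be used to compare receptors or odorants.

1. Leave 50 µL of medium on the cells. Although less liquid shortens the diffusion path, expect 20 µL to yield only around a third as much response.
2. Equalize all wells, because a pipetting difference can look like a receptor difference.
3. Use the same amount for hydrophobic odorants, whose responses also suffer in shallow medium.
4. Confirm the choice locally, as it has not been widely tested and more may be better. Compare peaks at 10 µL intervals in three or more independent experiments, subtracting unstimulated wells filled to the same level.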